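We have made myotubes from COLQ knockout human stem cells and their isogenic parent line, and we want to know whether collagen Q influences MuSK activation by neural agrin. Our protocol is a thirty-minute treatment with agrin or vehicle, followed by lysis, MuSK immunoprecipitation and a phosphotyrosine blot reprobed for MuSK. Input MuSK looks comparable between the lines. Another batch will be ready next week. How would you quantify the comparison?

Your knockout removes a matrix protein that associates with MuSK, and your only evidence of equal receptor supply comes from lysate. Collagen Q loss can lower surface MuSK while sparing the total. Because agrin acts from outside, stronger activation of fewer receptors could leave phospho/total looking normal.

Reserve untreated dishes of each line next week, so that agrin-driven internalization cannot distort the count. Biotinylate them with an impermeant reagent, quench, lyse, and pull down with streptavidin. Blot for MuSK, LRP4 and transferrin receptor, confirming that the last is stable and that cytosolic proteins are absent.

For each batch, set the parent line to one and calculate R, the phospho/total ratio after vehicle subtraction, and S, surface MuSK over transferrin receptor. Report R, S and R/S, multiplying the last by relative total MuSK if that changes.

Read a raised value cautiously, since extra surface LRP4 could contribute and acetylcholine receptor clustering may track R. The supporting evidence is sparse, so test whether re-expressing collagen Q reverses both changes.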